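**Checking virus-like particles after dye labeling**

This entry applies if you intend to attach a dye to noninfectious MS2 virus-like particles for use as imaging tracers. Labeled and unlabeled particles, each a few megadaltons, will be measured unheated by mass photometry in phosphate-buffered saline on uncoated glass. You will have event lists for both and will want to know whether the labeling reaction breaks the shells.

1. **Include negative masses in every histogram.** They record particles lifting off the glass. With unheated, full rAAV8 gene therapy vector on bare glass, a broad signal below 2 MDa appears at both signs and follows lift-off, even when ultracentrifugation detects no fragments. Whether this carries over to MS2 needs checking. If it does, a dye that merely changed stickiness could seem to change breakage.
2. **Calculate negative/(positive + negative) for each sample.** Use mirrored windows around the intact particle mass. This shows whether the low-mass signal rises and falls with lift-off.
3. **Measure matched buffer.** The same signal in the blank points to the buffer or instrument. A mirrored signal that depends on particles is missing from the blank, so subtraction cannot remove it.
4. **Digest with Benzonase if lift-off is rare or a distinct positive peak appears.** Include an enzyme-free tube, since loss only with enzyme indicates nucleic acid.
5. **Take suspected fragments to sedimentation velocity ultracentrifugation.** It does not depend on surface landings. Leave unconfirmed counts unassigned, and revise the labeling reaction if smaller species increase in this measurement.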